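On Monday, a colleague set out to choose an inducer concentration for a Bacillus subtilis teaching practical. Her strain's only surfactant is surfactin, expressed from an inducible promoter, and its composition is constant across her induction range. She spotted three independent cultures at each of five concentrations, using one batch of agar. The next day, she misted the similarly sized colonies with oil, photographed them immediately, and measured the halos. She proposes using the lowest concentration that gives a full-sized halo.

Her approach is sound. The thing to ask of any halo comparison is whether the colonies release different molecules. When they do, as in a collection of several species, a mobile surfactant can produce a wider halo than a more active one that stays close to its source. Such comparisons need a drop-spreading test on colony extracts as well.

Here, every colony releases surfactin of the same composition. No condition gains an advantage by making a more mobile molecule, so the halos can be compared directly. The shared agar batch, growth time and similar colony sizes also support the comparison, and she has no need to add extracts.

She should plot the distance from colony edge to halo edge against inducer concentration, showing each independent culture. Concentrations that differ by less than replicate error count as tied. She can then choose the lowest one tied with the maximum, as she proposed. The class handout should describe the readout as halo width, because it does not give a surfactin concentration.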